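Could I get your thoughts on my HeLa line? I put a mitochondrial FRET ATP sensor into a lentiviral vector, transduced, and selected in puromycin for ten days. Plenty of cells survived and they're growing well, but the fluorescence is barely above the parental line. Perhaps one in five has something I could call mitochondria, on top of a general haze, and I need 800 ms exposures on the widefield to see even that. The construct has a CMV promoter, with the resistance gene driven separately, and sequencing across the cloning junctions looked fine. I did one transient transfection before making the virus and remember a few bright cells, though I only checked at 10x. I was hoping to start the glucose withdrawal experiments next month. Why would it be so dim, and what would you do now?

My best bet is low expression, because puromycin selects for the resistance cassette, not the sensor. I'd consider three causes:

1. CMV is weak at single copy or being silenced. Brightening after overnight 2 mM sodium butyrate supports silencing. Sort the brightest cells, or reclone with EF1α and IRES-puro.
2. The sensor recombined. Similar CFP and YFP sequences often recombine during reverse transcription, leaving one fluorophore, which plasmid sequencing won't reveal. PCR across the insert from genomic DNA. If it is short, use codon-diversified fluorophores or PiggyBac.
3. Targeting is poor, although the haze may just be autofluorescence. If it exceeds the parental level, check the targeting sequence, since tandem repeats can also be lost.

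This week, run that PCR, sequence the whole plasmid, and image a fresh transfection at 60x with MitoTracker Deep Red, checking CFP and YFP separately in phenol red-free medium. Bright mitochondria would clear the design and your optics.

If the integrated sensor is intact, sort double-positive cells. Otherwise, start PiggyBac now, which takes about three weeks. Transient transfection would also keep next month's experiments on schedule.

Before starting, confirm that the ratio falls with 10 mM 2-deoxyglucose plus 1 µM oligomycin in glucose-free medium. Use dialysed serum for withdrawal, as ordinary serum contains glucose.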